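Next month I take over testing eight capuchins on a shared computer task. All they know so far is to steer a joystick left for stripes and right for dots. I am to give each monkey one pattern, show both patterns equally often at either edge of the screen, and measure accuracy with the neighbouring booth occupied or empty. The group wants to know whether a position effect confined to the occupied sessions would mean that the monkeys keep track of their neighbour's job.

What will a stripes monkey do when dots appear and the next booth is empty? It will steer anyway. Capuchins trained only on two choices respond on nearly every solo trial. All stripes are then correct and all dots wrong, leaving 50% for compatible and incompatible trials alike. Once they have go/no-go training, they show a compatibility effect without a neighbour. So my main job is to get a control that can show something.

Not every lab gets the same result, so I'll begin with our own absolute accuracies and go and no-go response rates. A monkey that responds clearly more to its own pattern can go straight to analysis. One that answers everything gets trained.

I'll start with central patterns and 20 forced trials, 10 per pattern, followed by blocks of 40. A correct movement or a correct wait earns one 45 mg pellet, and a mistake costs a 5 s timeout. The response window climbs stepwise from 1 s to 5 s, with two consecutive blocks at 80% or better needed for each increase.

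Each test will open with 20 forced trials and then blocks of 10 until 8 are correct. Next come 40 balanced left and right trials with waiting rewarded and 40 with it unrewarded, in varying order, to control for how the joint task pays. I should see only partial restraint, on around a third of no-go trials and few go trials. Having confirmed that selectivity, I'll model accuracy with a binomial mixed model and a random effect for monkey.

A solo effect wouldn't prove that any earlier joint effect was nonsocial, since it could come either from the joystick movement or from the retraining.

I expect the first table to show almost constant responding, so I'll reserve the booths for training now and tell the group that their answer will follow the solo retest.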